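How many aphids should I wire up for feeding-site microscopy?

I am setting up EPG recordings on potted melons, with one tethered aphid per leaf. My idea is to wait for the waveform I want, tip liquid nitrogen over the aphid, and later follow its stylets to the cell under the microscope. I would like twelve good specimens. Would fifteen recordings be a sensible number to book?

Fifteen would probably leave you well short, because a frozen leaf does not necessarily still contain the stylets. Without them you have nothing to follow to the cell.

First, change where you pour. A stream aimed at the aphid is said to be apt to carry it off, mouthparts included. For your setup, the reported experience is that stylets stay in more often if you pour on the other side of the leaf. Mount the leaf and tether on the same holder before recording, swing it over so that the aphid is underneath, and pour from above. Follow with powdered dry ice to prevent thawing.

Don't discard a leaf because the aphid is missing. Apparently the body often breaks away even in a good freeze, so look for stylets after freeze-substitution.

Second, raise your numbers. The figure given for far-side pouring is only one success per two or three attempts, which you can revise as your own tally grows. Book at least 24 to 36 freezes, and several more to cover dissection mishaps.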